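Does one glowing marker prove that a cell received the whole treatment? I've been reading that it doesn't when three or more plasmids are transfected together. Many cells express one but not all, for unknown reasons, so counting by one marker understates output per fully expressing cell. One visible event can't certify a separate, invisible one.

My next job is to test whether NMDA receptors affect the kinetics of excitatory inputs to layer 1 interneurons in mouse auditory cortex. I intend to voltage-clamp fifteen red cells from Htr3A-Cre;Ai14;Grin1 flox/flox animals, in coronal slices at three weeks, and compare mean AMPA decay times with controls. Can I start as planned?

My red label corresponds to the marker plasmid, and receptor loss to the unseen ones, although I can't claim a common mechanism. If some red cells keep their receptors, I'll underestimate any change.

That happens in hippocampal neurogliaform cells with this driver. About a quarter lose all synaptic NMDA current and half retain NMDA/AMPA ratios above 1, in the third week as at days 6–11. The same allele gives nearly complete loss under Nkx2.1-Cre. I can't assume either result for cortex, so I need a pilot.

Transfections can be sorted with extra colours, but I need a functional test. With GABA receptors blocked, I'll measure AMPA current at −70 mV, then pharmacologically isolated NMDA current at +50 mV. Unless loss is uniform, I'll classify every cell against the lowest ratio in matched controls and keep the escapers as within-slice controls.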